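Until you have waited long enough, a slow process and an absent one look exactly alike. Think of bacteria spread around a disk of the antibiotic meropenem. With some strains that degrade the drug, the surrounding agar is bare after the standard overnight incubation, yet carries colonies by 40 hours. The reading time was designed for faster growers.

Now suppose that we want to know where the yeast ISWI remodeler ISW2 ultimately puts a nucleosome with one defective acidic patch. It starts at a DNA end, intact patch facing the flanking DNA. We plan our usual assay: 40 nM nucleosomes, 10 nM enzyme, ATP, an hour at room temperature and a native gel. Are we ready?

Ask yourselves where that hour came from. It suits normal nucleosomes, as overnight suits thriving bacteria. Our hidden colonies would be octamers that eventually slide beyond the middle. Miss them, and we announce that the defect leaves positioning unchanged.

With limiting Drosophila ACF, such nucleosomes do look centered early, then head toward the far end overnight or over days, probably because they equilibrate slowly. For ISW2 that is only a suspicion, but it means we cannot trust a centered plateau. So add 4, 17, 48 and 90 hours, with a no-ATP control lasting just as long. Run excess enzyme alongside, starting at 100 nM. If the two concentrations give different destinations, suspect an unfinished reaction first.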